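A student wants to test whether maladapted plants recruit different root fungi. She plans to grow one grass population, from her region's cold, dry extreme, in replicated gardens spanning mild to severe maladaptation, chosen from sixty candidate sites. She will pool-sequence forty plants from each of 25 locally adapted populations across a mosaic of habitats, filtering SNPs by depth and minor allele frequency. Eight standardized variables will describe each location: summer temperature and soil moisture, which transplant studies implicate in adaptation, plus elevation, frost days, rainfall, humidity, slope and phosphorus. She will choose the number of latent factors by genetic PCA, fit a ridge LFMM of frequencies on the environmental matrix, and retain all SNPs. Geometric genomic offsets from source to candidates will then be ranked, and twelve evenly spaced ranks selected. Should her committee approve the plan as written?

Geometric genomic offset is a squared environmental distance, weighted by the estimated effects of each variable on allele frequencies. It responds to the size of those estimates whether they reflect selection, drift or sampling error, so its ranking is only as useful as its weights.

Several features of the design are reassuring. Pools of forty plants should give adequate frequencies at reasonable depth. A habitat mosaic reduces confounding between ancestry and environment, and the latent factors address broad structure. Offset ignores the direction of change, but a source at the cold, dry extreme means that most transfers run the same way. Retaining all SNPs is also defensible in itself, since adaptation may involve many small effects.

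The difficulty comes from fitting eight predictors, plus latent factors, to only 25 populations. Every SNP receives a nonzero estimated effect for every variable, and because predicted changes are squared, errors accumulate instead of cancelling. Elevation, frost days, rainfall and humidity probably correlate with the two supported drivers, making their separate effects unstable, while slope and phosphorus may add variation unrelated to fitness. Ridge shrinkage moderates this noise without removing irrelevant variables, and standardization only equalizes units. Even with no adaptation at all, the model would yield an orderly ranking, with unusual environmental combinations scoring highest. A site with nearly native temperature and moisture but unusual slope and phosphorus could therefore be labeled severely maladaptive. Because phosphorus directly affects mycorrhizal colonization, that error could even create the anticipated fungal pattern.

The committee should ask for one change before approving: fit the model and rank the sites using summer temperature and soil moisture, the variables with independent transplant support. This could miss a lesser selective factor, but that risk appears smaller than letting six unsupported variables determine where twelve gardens go. It is fairly likely that the present plan would blur the intended gradient, although the extent of misranking depends on how strongly the adaptive signal exceeds the noise.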